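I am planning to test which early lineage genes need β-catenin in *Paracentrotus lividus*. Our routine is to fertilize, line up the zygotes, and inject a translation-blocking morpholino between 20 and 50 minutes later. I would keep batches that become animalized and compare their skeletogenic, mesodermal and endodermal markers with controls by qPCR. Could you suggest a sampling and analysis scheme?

Your injections begin 20 minutes after fertilization, and by then the embryo has made enough β-catenin to activate its skeletogenic genes. Morpholinos only prevent further synthesis. You could therefore see near-control qPCR values for genes that really do require the protein, even in well-animalized batches.

Change the order so that your main group is injected as unfertilized eggs. Retain your usual schedule for one set of siblings and leave another uninjected. Harvest around 10 hours for activation and 15 hours for maintenance.

Expect egg injection to abolish skeletogenic expression, including *alx1* and *tbr*. With the later injection, those transcripts should stay within about twofold of controls, while *foxA* and *gcm* should drop further, confirming that the reagent works. Read that pattern as skeletogenic dependence satisfied by brief production. Add a *tbr* in situ to catch misplaced cells that qPCR overlooks.

The 20-minute figure comes from light-triggered morpholino release with little replication. Your sibling comparison will check whether direct injection behaves the same way.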